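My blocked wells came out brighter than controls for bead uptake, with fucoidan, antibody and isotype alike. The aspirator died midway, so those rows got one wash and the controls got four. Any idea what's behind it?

It's almost certainly the washing. One wash leaves far more free and loosely bound beads than four, and the isotype, which shouldn't block anything, rose along with the other underwashed wells.

I wouldn't interpret this plate. Repeat with four cold PBS washes for every well, spreading controls and treatments across rows, and keep a multichannel pipette handy as a backup. Add cell-free wells with beads to measure carryover and a 4 °C control for surface binding, then judge the antibody against its isotype and fucoidan against vehicle.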